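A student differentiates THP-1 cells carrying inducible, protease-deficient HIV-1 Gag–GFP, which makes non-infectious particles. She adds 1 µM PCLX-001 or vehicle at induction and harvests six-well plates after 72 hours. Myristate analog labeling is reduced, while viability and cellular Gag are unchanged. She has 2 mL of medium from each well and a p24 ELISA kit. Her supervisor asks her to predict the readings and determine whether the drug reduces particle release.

Question 1. Which way should she expect supernatant p24 to move?

Answer. It will probably rise, perhaps about threefold, although particles may become undetectable. The kit detects free as well as packaged Gag, and unassembled protein apparently leaves cells in soluble form. The size is uncertain because it derives from one engineered line.

Question 2. How can she measure particle release itself?

Answer. She should remove debris at 3,000 g for 10 minutes and retain a portion for "total supernatant p24". She should centrifuge the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, then blot matching fractions of each pellet. The pellet signal answers her supervisor's question, whereas ELISA and lysate alone could falsely suggest better budding.

Question 3. What would indicate an assembly block with soluble release?

Answer. Her treated/vehicle ratios would be above one for total Gag, well below one for pelleted Gag, and near one for cellular Gag. Soluble release remains an inference until she finds the extra antigen above the cushion. She should not assume the same rise in infected primary macrophages or with myristoylation-site mutants.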